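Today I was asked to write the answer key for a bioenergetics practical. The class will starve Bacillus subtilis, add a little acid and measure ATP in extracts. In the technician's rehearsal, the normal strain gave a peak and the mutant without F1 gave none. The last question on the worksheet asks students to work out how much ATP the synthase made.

I can't put "normal minus mutant" yet. Starved cells missing F1 might be unable to make ATP even through glycolysis, whereas healthy cells missing FO might still peak. Bacillus needs its own check.

We'll rehearse again with the parent and both deletions, each split after starvation into acid, mock and 5 mM glucose tubes. A mutant earns the role of blank only by responding normally to sugar. Then I'll subtract its mock-corrected acid response as a tentative answer. Until then, my key will read, "The peak is consistent with synthase activity, but general impairment of the mutant has not been excluded."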